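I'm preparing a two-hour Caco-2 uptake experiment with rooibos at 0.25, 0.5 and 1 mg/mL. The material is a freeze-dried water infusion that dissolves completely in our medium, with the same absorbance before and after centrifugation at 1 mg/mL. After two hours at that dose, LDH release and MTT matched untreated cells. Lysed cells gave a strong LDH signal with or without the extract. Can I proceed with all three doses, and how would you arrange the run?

Yes, go ahead with all three. A reassuring top dose can mislead when an extract is diluted from ethanol and partly precipitates in medium, because the cells may then meet more harmful material at a lower nominal dose. Your water infusion stays fully dissolved at the highest concentration, so diluting it should simply reduce exposure. It is reasonable to read tolerance at 1 mg/mL as covering 0.25 and 0.5 for the same two hours. Your lysed samples also show that the extract is not hiding LDH activity.

Make a fresh 1 mg/mL solution and dilute it with medium. Treat replicate monolayers at each dose alongside medium-only wells, and save some of each dosing solution for analysis. After two hours, collect the medium, wash the cells with cold buffer, extract them and quantify your compounds relative to cell protein.

Run the routine LDH measurement on the collected medium, with untreated and lysed controls, to document the condition of those wells. Repeat the uptake experiment on independent passages, and revisit tolerance if you lengthen the exposure.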